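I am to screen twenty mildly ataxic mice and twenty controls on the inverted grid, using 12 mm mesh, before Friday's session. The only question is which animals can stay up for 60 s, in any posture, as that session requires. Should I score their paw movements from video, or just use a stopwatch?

A hanging test lets animals succeed in different styles, which makes me wary of judging ability from it. Able performers probably spend support that shaky ones must conserve. Thus healthy mice sometimes hang by their forelimbs, while ataxic mice keep their hindpaws on and pause, and the two can last equally long.

That misleads only if I call the releases errors, or take equal times to mean equal coordination. I am doing neither. My controls may well swing about, but a mouse that swings for a minute and one that clings for a minute both meet the requirement.

The stopwatch will do. I will invert the grid over padding, stop at a fall or 60 s, and list the mice that finish.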